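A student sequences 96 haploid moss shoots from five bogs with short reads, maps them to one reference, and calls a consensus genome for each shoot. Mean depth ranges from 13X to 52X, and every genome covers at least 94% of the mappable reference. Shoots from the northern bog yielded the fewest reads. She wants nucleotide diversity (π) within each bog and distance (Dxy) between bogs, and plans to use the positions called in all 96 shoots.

**1. What would her quick calculation get wrong?**

It would probably understate both quantities and make the shoots look too much like the reference. Variable sites fail most often, and she gives each site 96 chances to fail, so she could discard most real variation. Simply dropping the filter leaves another problem. Shallow genomes look too similar to others even when nearly complete, probably because divergent reads map poorly and callers favor the reference. The northern bog could appear falsely impoverished.

**2. What should she do instead?**

She should select genomes by depth and tolerate missing calls.

First, she filters each genome separately, excluding reads below mapping quality 20 and masking calls below quality 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives. Each pair's distance is its differences divided by the sites called in both, including invariant sites.

Next, she plots depth against distance to the reference and mean distance to a fixed panel about equally related to all bogs. She keeps genomes above the depth where the curves flatten. For each chromosome arm, she averages distances within bogs for π and between bogs for Dxy.

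If a bog retains fewer than two genomes, she reports its π divided by that of similar-depth shoots from one well-sampled bog, over the same regions.

**3. How should she check the result?**

She replots distance against depth. If the remaining effect rivals the differences among bogs, she can multiply distances by f(standard depth)/f(observed depth), where f is the fitted curve. She tests any completeness filter by tightening it gradually while tracking polymorphic sites, π, and reference distance. Falling per-site values reveal selective loss of variation. Finally, she recalculates without any admixed tracts or inverted chromosomes and emphasizes relative comparisons, since even deep genomes may understate diversity.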